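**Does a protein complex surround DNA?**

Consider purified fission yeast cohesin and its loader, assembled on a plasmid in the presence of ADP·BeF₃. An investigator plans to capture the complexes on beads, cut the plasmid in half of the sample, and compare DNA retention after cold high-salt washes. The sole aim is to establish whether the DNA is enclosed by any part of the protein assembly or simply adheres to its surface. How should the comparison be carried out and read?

The planned comparison answers this question. A circle threaded through a closed protein structure cannot escape when salt weakens its surface contacts, whereas a linear molecule can slide out by an end.

Difficulty arises when retention with ADP·BeF₃ is taken as evidence of completed loading. The gripping intermediate formed with this analog survives cold washes, just as ATP-loaded cohesin does, and a claim of stable loading requires survival for an hour at 32°C in high salt. Here, however, the investigator asks only about enclosure of any kind. Both states qualify, so the ordinary procedure is sufficient.

1. Assemble cohesin, loader and closed plasmid with ADP·BeF₃. Prepare a parallel reaction without nucleotide to define background, and reserve some input DNA.
2. Capture the cohesin and wash the beads in cold buffer containing 500 mM NaCl.
3. Exchange into a buffer suitable for restriction digestion, and divide the beads equally.
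4. Treat one half with an enzyme that cuts the plasmid once, and give the other half enzyme storage buffer. Keep both cool for the same period, using enough enzyme to cut under those conditions.
5. Wash both halves again in cold high salt, saving the supernatants and washes.
6. Deproteinize the bound and released fractions, and run them on an agarose gel beside the input. Confirm that the enzyme has cut and that the mock-treated DNA remains circular.
7. Check by immunoblotting of reserved bead samples that both halves kept similar amounts of cohesin.

Expect circles to remain on the beads above background and linear molecules to appear in the released fraction. This reading holds whichever protein surfaces form the enclosure. Given that pattern, report that the complex encloses DNA.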